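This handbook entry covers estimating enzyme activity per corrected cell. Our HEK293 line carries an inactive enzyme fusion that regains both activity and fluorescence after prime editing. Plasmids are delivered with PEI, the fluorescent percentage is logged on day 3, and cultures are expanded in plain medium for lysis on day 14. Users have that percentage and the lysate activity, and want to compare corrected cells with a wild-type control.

1. Divide background-subtracted activity per cell by the harvest-day corrected fraction. Even permanent, neutral edits can dwindle after 72 hours, so earlier percentages can understate rescue.
2. Track the fraction every three days, because evidence for this decline is limited.
3. Follow sorted, recovered positives and negatives, mixed 1:1, for twelve days. Stability suggests delivery toxicity caused the loss.
4. Reduce losses with gentler reagents or a selectable editor.
5. Drive integrated editors with CAG, since CMV can underperform. If editing stays low, check expression before redesigning guides.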